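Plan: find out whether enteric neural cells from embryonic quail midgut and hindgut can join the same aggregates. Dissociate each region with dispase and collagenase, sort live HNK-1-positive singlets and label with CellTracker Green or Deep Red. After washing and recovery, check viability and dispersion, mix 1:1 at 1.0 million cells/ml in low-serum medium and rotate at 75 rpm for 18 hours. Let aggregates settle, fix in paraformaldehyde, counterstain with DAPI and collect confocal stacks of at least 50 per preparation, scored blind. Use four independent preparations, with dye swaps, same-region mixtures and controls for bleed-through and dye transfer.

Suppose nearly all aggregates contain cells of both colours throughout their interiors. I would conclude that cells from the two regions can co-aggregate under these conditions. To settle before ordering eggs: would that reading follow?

The main question is whether anything other than co-aggregation could put both colours inside the same aggregates. Rotation assays need living cells with functioning adhesion proteins, and dissociation can damage these. Dispase and collagenase are comparatively gentle, however, and recovery plus 18 hours of culture allows replacement. Lasting damage would mainly prevent aggregates from forming, so it would hardly explain your supposed result.

HNK-1 is a suitable marker for neural crest derivatives in quail gut. It includes precursors, neurons and glia, all covered by your term enteric neural cells. The antibody is an IgM against an epitope involved in adhesion, so residual antibody could hinder attachment or agglutinate cells. But you sort singlets, wash them and check dispersion after recovery, when agglutination should already be apparent. Those steps also make surviving tissue fragments unlikely, and such fragments would be of one colour anyway.

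The dyes must stay with their original cells. Both are retained by covalent reaction and tolerate paraformaldehyde, and the few divisions possible in 18 hours should not erase them. Your transfer and bleed-through controls address false double labelling, while swaps cover dye effects. Separate aggregates might touch during settling and become fixed together, but that would give adjoining blocks of colour. Confocal stacks with nuclear staining can distinguish this from cells of both colours throughout the interior.

Rotation does force encounters, and cells with different adhesive preferences can mix initially and sort out later. That would matter if you claimed identical affinities or equivalent behaviour in the embryo. You claim only that they can join the same aggregates under these conditions, and the same-region mixtures provide a suitable reference.

I am confident that your reading would follow from that result, with little risk of an artefact producing it past these controls. Go ahead and order the eggs, and run the experiment as planned.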